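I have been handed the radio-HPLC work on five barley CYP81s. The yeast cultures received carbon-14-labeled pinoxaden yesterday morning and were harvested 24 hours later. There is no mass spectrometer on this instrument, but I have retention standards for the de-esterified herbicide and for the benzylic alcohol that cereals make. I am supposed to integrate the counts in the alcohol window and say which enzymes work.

That window could be empty for a working enzyme. After a day I should expect the carboxylic acid, since reductases can return aldehyde to alcohol but the acid step is effectively one-way. Changing the detector changes none of this. I will get an acid standard, record the entire radioactivity trace of the medium, and look for a small coeluting peak above the empty-vector level. Any clone still blank gets a microsomal assay before I call it inactive, even if its cultures handle an easier herbicide.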